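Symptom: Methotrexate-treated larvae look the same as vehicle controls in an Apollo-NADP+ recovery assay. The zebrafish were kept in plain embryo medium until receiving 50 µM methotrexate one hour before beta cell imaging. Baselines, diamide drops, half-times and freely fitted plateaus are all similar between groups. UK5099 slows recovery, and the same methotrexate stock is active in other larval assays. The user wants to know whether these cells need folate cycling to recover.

Assessment: A misleading negative can arise when methotrexate accompanies hours of electrical stress, possibly because it inhibits NAD kinase and prevents the NADP+ pool from growing. That situation calls for keeping the stress and restricting methotrexate to the last hour. These larvae had no stressor and only one hour of inhibitor, so that explanation does not apply.

Action: Keep the protocol and accept the result, which is expected in unstressed beta cells. Report no detectable folate contribution under these conditions, giving confidence intervals for both plateau and half-time.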